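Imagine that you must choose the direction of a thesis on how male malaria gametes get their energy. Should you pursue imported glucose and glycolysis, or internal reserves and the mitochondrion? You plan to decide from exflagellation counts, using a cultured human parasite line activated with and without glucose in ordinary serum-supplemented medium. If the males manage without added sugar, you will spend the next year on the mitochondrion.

That year hangs on the serum. The usual 10% carries enough glucose for full exflagellation. Remove it all, and falciparum NF54 in Albumax-free medium turns erratic even when well fed. So wash and activate in 0.1% human serum, where NF54 exflagellates fully with glucose and never without.

Now try your line. If it matches a glucose-fed, 10% serum reference with sugar and stops without, pursue imported glucose. If either condition fails, postpone the choice and titrate serum from 10% to zero, with and without glucose, in three or more independent cultures.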